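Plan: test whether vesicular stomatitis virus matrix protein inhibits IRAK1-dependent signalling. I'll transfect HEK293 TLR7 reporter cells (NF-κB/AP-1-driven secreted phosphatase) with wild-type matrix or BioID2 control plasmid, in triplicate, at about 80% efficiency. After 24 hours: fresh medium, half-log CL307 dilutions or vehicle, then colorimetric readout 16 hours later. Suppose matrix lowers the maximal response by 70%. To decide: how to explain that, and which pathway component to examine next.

Let's draw the chain from CL307 through TLR7, MyD88, IRAK4, IRAK1 and TRAF6 to NF-κB and AP-1. Before we see any colour, the reporter must also be transcribed, its mRNA exported, and the enzyme translated and secreted.

Those last steps are our problem. Wild-type VSV matrix shuts down host gene expression on its own, inhibiting transcription and blocking mRNA export through Rae1 and Nup98. It also rounds cells and eventually kills them. We give it 24 hours, change the medium, and then ask for newly made reporter. BioID2 controls for transfection but has none of these activities.

Is that big enough? With 80% of cells transfected, suppressing output by about 90% in those cells leaves 0.2 + 0.8 × 0.1, or 28%, of the control signal. That is essentially our whole 70% drop, with IRAK1 untouched. Normalising to viability wouldn't fix it, because living cells can still be shut off.

So we should read the result as most likely general host shutoff, with no evidence yet for IRAK1 inhibition, and hold off choosing a pathway component. We first test TNF, which drives the same reporter without IRAK1, alongside an unrelated inducible reporter and the shutoff-defective M51R matrix at comparable expression. We expect wild-type matrix to suppress both control responses and M51R to largely restore output. To examine signalling directly, we measure IRAK1 modification and IκBα degradation within about an hour of CL307. Only a TLR7-selective defect there would justify pursuing IRAK1 and its partners.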